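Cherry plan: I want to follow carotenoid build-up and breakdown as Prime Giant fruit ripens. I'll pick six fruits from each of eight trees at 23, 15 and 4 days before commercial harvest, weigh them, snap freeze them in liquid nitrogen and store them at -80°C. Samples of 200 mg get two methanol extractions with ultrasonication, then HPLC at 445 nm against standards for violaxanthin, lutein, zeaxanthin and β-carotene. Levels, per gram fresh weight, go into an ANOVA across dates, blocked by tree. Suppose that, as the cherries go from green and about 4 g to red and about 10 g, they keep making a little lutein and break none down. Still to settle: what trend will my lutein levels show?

Lutein per gram is the amount in a fruit divided by its mass, and both change here. The amount rises slightly while the mass increases from about 4 g to 10 g. Holding the concentration steady would therefore require 2.5 times as much lutein per fruit, an increase of 150%, which is far beyond a little continued synthesis.

As an illustration, a green cherry containing 20 µg has 5 µg/g. If it gains 20% and reaches 24 µg when red, its concentration becomes 2.4 µg/g. The measured level has roughly halved although no lutein was destroyed. Excluding the stone changes the exact figures but probably strengthens the dilution, because the flesh accounts for most late growth.

Extraction recovery could also vary between green and ripe tissue. However, it would need to roughly double with ripening to conceal this decline, which is unlikely for a xanthophyll extracted twice in methanol.

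Lutein per gram fresh weight will therefore fall across the three dates, to somewhat above 40% of its starting value, or roughly half if synthesis is modest. The ANOVA will probably detect that decline, but interpreting it as breakdown would be wrong. To follow net accumulation or loss, each concentration should be multiplied by the mass per fruit of the tissue sampled, using a representative homogenate of skin and flesh and subtracting the stone if it was removed. Lutein per fruit, analysed with the same tree blocking, should then be nearly flat or slightly rising. Dry weight would not solve the problem, because accumulating sugars also dilute the pigment.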